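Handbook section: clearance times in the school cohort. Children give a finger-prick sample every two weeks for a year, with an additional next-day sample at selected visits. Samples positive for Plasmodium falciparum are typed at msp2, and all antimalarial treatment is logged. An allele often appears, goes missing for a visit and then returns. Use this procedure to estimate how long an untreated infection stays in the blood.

1. Confirm the species. In vivax, a model can mistake one long infection for several short ones linked by same-genotype relapses, making its estimate a probable lower bound. Falciparum has no dormant liver stage, so that problem is absent and the standard fit applies.

2. Set the detectability prior from the next-day pairs, starting near 0.7. Infections seldom begin or end overnight, so disagreement within pairs mostly measures missed detection.

3. Give each allele an acquisition rate, and use Weibull durations with mean d, shape k and scale d/Γ(1+1/k). Omit relapse terms, because a returning allele was either missed or acquired again.

4. Sample infection times, clearance times and parameters together by MCMC. Include treatment and prophylaxis so that drug cures are not counted as natural clearance.

5. Run the routine recovery check on simulated data. Falciparum duration is generally recovered, although low detectability or small k can pull it down.

6. If the check passes, report d with its ordinary two-sided credible interval, since there is no reason to present it as a minimum.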